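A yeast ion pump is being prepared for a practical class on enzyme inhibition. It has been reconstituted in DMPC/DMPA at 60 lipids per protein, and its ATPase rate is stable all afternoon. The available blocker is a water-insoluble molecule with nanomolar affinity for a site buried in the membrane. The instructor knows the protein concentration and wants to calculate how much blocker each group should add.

The usual calculation puts a tenfold excess into a binding equation and predicts saturation, but it assumes that everything added can reach the site.

Let R and L be moles of blocker and lipid per mole of pump. If a fraction f enters the bilayer, its membrane mole fraction, neglecting bound molecules, is x = fR/(fR + L). If inhibition requires a level x₀, the necessary dose is R = Lx₀/[f(1 − x₀)]. Poorer entry therefore raises the dose without affecting uninhibited turnover.

This mechanism is plausible but unproven. As a tentative guide, DMPC/DMPA can demand about thirty times more compound than native-like lipids, so ten equivalents may do almost nothing.

Since f is unknown, find the dose directly. Reconstitute at L = 60 in both the existing mixture and a yeast-like one. Vary R from 1 to at least 300, preincubate for one hour at room temperature, and divide by each mixture's solvent-only rate.

Setting f = 1 gives the maximum loading, R/(R + L), which reaches 83% at R = 300. That could disrupt vesicles, so give the class whichever lipids preserve activity and permit inhibition at low R.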